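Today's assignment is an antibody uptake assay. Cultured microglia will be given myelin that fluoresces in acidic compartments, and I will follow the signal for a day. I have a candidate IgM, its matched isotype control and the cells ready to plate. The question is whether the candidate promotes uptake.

I really have two questions: does uptake rise, and is the rise particular to this antibody? The isotype only addresses the second. Control IgM can itself depress uptake, so beating it is compatible with doing nothing.

Each plate therefore needs vehicle (V) beside candidate (T) and isotype (C), all containing cells and myelin. I'll match doses and preservative-free buffers, and keep complement available.

From background-subtracted 24-hour curve areas, I'll compute T/V, C/V and T/C for each run. At least three independent runs will give me confidence intervals on the log scale. After back-transforming, I need the whole T/V interval above 1 to write "increases uptake", and the T/C interval above 1 as well to add "specifically". Should only T/C pass, I'll report stimulation as unproven and look to C/V for the explanation. All three ratios go in the report.

I won't borrow a correction factor, because the evidence for suppression is narrow. My own C/V is the check, followed by a second nonbinding IgM if it strays from 1.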